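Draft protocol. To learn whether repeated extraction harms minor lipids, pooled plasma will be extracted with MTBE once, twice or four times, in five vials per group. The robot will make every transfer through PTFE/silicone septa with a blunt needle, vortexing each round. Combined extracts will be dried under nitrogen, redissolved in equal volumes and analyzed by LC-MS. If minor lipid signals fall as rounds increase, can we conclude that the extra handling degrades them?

Comments. Each added round also adds wear to the layer that separates the sample from the rest of its container. When a protective surface is progressively broken, more of the underlying material is open to the solvent, so contamination can rise in step with the treatment.

Here, the punctures break up the PTFE facing and MTBE washes polysiloxanes out of the silicone. The four-round group will probably collect the most, and drying will concentrate much of it alongside the lipids. Because polysiloxanes can suppress ionization, signals could fall with no degradation at all. The proposed conclusion would not follow, and it might persuade us to drop a second extraction that recovers useful phospholipids.

Please revise the protocol as follows.

1. Close all vials with plain PTFE discs. Removing the silicone backing should lower polysiloxane peaks more than a hundredfold.
2. Replace the blunt needle, which can core these discs, with a conical side-port needle (point style 5).
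3. Add labeled standards before extraction. The discs work without resealing, but keep waiting vials at about 4°C and process them promptly.
4. Give each group blanks with its full number of punctures and vortexes, and confirm that the series spaced 74.019 Da apart stays low before comparing lipid signals.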